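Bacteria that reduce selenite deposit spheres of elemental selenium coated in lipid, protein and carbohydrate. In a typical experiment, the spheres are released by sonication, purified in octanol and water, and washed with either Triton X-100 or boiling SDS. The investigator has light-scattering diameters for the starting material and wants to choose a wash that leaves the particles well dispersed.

Detergent strength is a poor guide to this choice. Triton removes less of the lipid-rich cap than boiling SDS, yet can cause more aggregation. SDS is no guarantee either: diameter may hold steady or climb as cap is lost, even within one strain, for unknown reasons. Composition and aggregation therefore need separate measurements.

Divide three independent batches among no treatment, 2% Triton (27°C, 20 minutes), and 10% SDS boiled for 0, 10 or 30 minutes. Wash every portion twice in water and measure in triplicate.

For composition, assay resuspended pellets apart from their supernatants. Use Coomassie staining for protein, sulfo-phospho-vanillin for extracted lipid, and phenol-sulfuric acid for carbohydrate, matching the sugar standards' background with chemically made selenium particles. Using amounts per milligram of dry particles, calculate fraction removed = 1 − treated/untreated.

For aggregation, measure diameter, polydispersity and zeta potential in water, and inspect several electron microscopy fields.

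The detergent ranking comes from one laboratory and findings elsewhere are mixed, so confirm it on your own preparation.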